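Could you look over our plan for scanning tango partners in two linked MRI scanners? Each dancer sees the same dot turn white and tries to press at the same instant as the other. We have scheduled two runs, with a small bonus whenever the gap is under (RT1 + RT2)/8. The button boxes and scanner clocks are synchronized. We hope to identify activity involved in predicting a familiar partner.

First remove the easy route to the bonus. Dancers who both react immediately will usually fall within your margin without predicting anything.

Time presses in seconds from the color change. Define A = (exp(RT) − 1)/2.5 for times under 1.6 s and A = RT for all others. Pay when the unadjusted gap is below (A1 + A2)/8, which smoothly tightens the margin for hurried presses.

Brief the dancers to press together and plan their pace, adding that quick responses make winning harder. Do not share the formula or where it switches. Give them 5 s to plan and 6 s to respond, and penalize premature or missed presses.

The benefit is uncertain and has varied between labs, so compare instructed racing with real coordination before booking scanners. If racing pays equally well, tighten the fast end while keeping the curve nearly continuous.

Afterward, examine raw gaps and response times by run, since waiting also widens the margin. Confirm that actual partners beat artificially paired dancers, and subtract the artificial pairs' coherence in any interbrain analysis.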